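Why would software find a metabolite yet fail to assign its mass? In mass spectrometry, the assignment needs several related ions. On some instruments, a default intensity filter deletes the weaker ones, although they are real. A cutoff suited to typical cases removes unusual ones before anyone examines them.

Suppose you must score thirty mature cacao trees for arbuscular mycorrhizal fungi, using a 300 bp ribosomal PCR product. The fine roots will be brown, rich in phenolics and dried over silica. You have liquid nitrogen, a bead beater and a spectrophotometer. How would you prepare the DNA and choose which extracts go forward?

Choosing extracts invites another such cutoff, on absorbance ratios.

| Mass spectrometry | Root survey |
|---|---|
| Intensity filter | Purity threshold |
| Weak but real ion | Impure but amplifiable DNA |
| Unassigned mass | Unscored tree |

Substances that absorb ultraviolet light need not inhibit polymerase, so a threshold could cost you colonised trees.

In coffee roots, soil-kit extracts can amplify with A260/280 near 1.1 and A260/230 near 0.3, while CTAB extracts with slightly better ratios can fail. Cacao may behave similarly, but needs checking. Extract a few visibly colonised samples with a soil kit that removes inhibitors, dilute to a nominal 20 ng/µL, and use 2 µL per 25 µL PCR. Accept those giving the 300 bp band beside a blank no-template control, whatever their ratios.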